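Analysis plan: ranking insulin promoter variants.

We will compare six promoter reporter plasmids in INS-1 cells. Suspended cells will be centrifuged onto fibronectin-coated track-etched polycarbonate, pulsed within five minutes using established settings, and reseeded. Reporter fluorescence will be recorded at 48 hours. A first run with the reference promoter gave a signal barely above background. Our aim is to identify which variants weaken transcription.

Most people would first raise the voltage or extend the spin. Neither addresses the likeliest fault, which is that cells adhere too slowly to seal over the pores. Even fibronectin-coated polycarbonate can admit very little plasmid at this delay, making every promoter look weak.

We will therefore settle the surface before ranking anything.

1. Membranes will receive about 12 nm of alumina by atomic layer deposition at 90 °C, which we expect to increase uptake sharply.
2. Alumina, fibronectin and bare membranes will be tested at our five-minute delay with matched pulses. Labelled plasmid will be measured immediately, separating delivery from transcription. This check matters because the evidence on fibronectin is thin and the sealing mechanism is inferred.
3. On the chosen surface, we will reseed known numbers and record expression and absolute counts at 48 hours, including untreated and pulse-only controls. Viability stains miss detached cells. If counts fall only with plasmid, we will try a lower dose.

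Variants will be ranked only once their uptake is comparable and clearly above background.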